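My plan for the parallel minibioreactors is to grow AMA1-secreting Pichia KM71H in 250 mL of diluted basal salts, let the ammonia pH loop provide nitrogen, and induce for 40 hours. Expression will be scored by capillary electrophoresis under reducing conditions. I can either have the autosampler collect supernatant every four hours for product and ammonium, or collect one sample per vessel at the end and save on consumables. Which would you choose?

Each product peak represents what has been secreted minus what has been degraded by that moment. In cultures fed nitrogen this way, AMA1 can accumulate and then be destroyed quickly and completely, so a flat final trace would make a productive vessel look like a poor expresser. Choose the four-hourly series, and watch for a peak that grows and then disappears. If you see one, first try 5 g/L ammonium chloride from inoculation, beside unsupplemented and 5.5 g/L sodium chloride vessels. Keep it if it preserves more intact antigen while the unsupplemented vessel loses product again.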